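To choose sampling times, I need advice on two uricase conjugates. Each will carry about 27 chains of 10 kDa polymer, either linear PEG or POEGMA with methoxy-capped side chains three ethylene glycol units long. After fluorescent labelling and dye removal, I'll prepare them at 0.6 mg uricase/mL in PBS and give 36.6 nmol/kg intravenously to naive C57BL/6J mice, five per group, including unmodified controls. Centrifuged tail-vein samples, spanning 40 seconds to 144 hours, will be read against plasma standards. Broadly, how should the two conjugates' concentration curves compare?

Let's draw the particles first. We have a tetramer of roughly 135 kDa carrying about 270 kDa of polymer. POEGMA is more compact than PEG of equal mass, but both conjugates are far too large for kidney filtration, and both coats should slow proteolysis and cellular uptake.

Now we follow the handling. PBS and warming could matter because POEGMA separates from water above its cloud point. With three-unit methoxy side chains, that is roughly 50 °C. Salt and dense grafting can lower it, but we would need a drop of well over ten degrees. Physiological salt typically contributes only a few, and our dilute solution is diluted further in blood. Two-unit side chains would be a concern, but these should stay soluble. Cooling favours solubility, so ordinary centrifugation should not pellet either conjugate.

Next comes the label. A heavy load of hydrophobic dye could accelerate uptake, but light labelling is small beside this much polymer. Free dye has been removed, and plasma standards made from each conjugate account for brightness and matrix effects. Late fluorescence could include fragments, though small ones should clear too quickly to dominate.

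Finally, we inject about 5 mg/kg in roughly 0.2 mL, a manageable volume. Incomplete mixing or contamination near the injection site could distort the 40-second sample, so we sample away from that site and do not let that point drive the fit.

We should expect broadly similar curves, starting at roughly 100 μg uricase/mL, with a modest distribution phase and then a slow decline with half-lives of roughly tens of hours. Both should greatly outlast unmodified enzyme, and we cannot confidently rank them beforehand. One schedule will serve: 40 seconds, 15 minutes, 1, 4, 8 and 24 hours, then daily to 144 hours, using small samples.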